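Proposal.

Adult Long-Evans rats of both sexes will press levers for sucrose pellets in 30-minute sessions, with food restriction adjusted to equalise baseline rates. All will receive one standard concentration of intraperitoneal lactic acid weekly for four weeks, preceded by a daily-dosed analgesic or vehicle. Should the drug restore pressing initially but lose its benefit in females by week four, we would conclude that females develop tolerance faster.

Review. The inference treats a repeated, uniform provocation as though it had the same weight in each group and left nothing behind. Groups that start level can differ in both respects. When the harm persists in one of them, the treatment faces a growing deficit and seems to weaken even if its action is unchanged. If the standard acid is too severe for these females, their declining performance could be mistaken for tolerance.

Fischer 344 rats show why this should be checked. For similar depression of maximal self-stimulation rate, females can need about a third of the male concentration, 1.8% rather than 5.4%. After one 5.4% injection, female responding can virtually disappear and still be reduced two weeks later, though few animals support this. There is no known mechanism, results elsewhere are mixed, and another strain working for food may behave differently.

I recommend titrating upward from a low concentration in a few rats of each sex, stopping at comparable, partial suppression of pressing. Include acid-free sessions between challenges, and inject again only when each rat has regained its original rate. Then assess tolerance within each sex, against vehicle controls receiving the same acid concentration and schedule.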